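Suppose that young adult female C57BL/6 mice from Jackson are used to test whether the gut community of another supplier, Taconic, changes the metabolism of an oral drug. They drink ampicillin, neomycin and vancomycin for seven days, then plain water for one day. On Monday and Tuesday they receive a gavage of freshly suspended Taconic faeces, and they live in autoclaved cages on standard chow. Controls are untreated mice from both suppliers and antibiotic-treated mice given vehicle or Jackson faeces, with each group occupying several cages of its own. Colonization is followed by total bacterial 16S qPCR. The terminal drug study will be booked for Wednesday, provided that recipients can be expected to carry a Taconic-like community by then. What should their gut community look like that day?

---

Wednesday falls only 48 hours after the first gavage and 24 after the second. Is that enough time to refill the gut? If antibiotics cut the population ten-thousandfold, recovery takes about thirteen doublings, or 39 hours at three hours each. Total numbers could therefore look nearly normal.

Could leftover antibiotic prevent that? Oral vancomycin and neomycin are poorly absorbed, so some may linger in the caecum and hinder Monday's inoculum. But mouse gut transit takes hours, and Tuesday's dose follows another day of clearance. I would expect a delay at worst. Nor am I much worried about contamination between groups, since they have separate autoclaved cages, and the vehicle controls allow for regrowth of surviving Jackson organisms.

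So which organisms would do the refilling? Depleting the fermenters removes butyrate, so the colonic lining consumes less oxygen and more leaks into the lumen, where unused sugars also accumulate. That favours fast, oxygen-tolerant growers such as enterococci, lactobacilli and enterobacteria. An organism doubling hourly gains twelve doublings in half a day, while one doubling every six hours gains two, distorting their ratio a thousandfold. Slower anaerobes catch up as oxygen falls and cross-feeding resumes, which takes days to weeks. Drug metabolism measured earlier could reflect the enzymes of a temporary bloom.

Would the qPCR reveal this? It counts 16S copies regardless of their owner, so a bloom, passing inoculum and an established Taconic community could give similar readings. Jackson-faeces recipients would control for the procedure, but they would be in transition too.

On Wednesday I expect a transitional community, possibly normal in total load and containing some Taconic organisms, but less diverse than the donor's and skewed towards early colonizers. I am fairly confident of that, though less sure which taxa will dominate. I would book the study for about two weeks after gavage instead, and confirm beforehand by 16S sequencing that recipients across cages resemble the untreated Taconic mice.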